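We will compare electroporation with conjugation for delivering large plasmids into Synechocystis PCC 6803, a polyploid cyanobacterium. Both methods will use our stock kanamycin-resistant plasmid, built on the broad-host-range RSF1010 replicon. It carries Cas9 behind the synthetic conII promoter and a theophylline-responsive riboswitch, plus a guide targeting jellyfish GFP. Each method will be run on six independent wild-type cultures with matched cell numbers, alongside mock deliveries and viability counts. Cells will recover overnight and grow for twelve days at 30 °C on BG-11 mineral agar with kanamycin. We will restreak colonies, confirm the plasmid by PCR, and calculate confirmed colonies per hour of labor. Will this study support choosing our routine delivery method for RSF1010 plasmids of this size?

The cargo deserves the first look, because Cas9 can be toxic in cyanobacteria, and killing the recipients would leave both methods near zero regardless of delivery. Here, though, the riboswitch holds translation down unless theophylline is present, and your plates contain none. Some leak is likely, but a GFP guide has no intended target in wild-type cells, so there is no programmed chromosome break. Any remaining burden comes from the same plasmid in both arms and is unlikely to reverse their ranking.

Polyploidy would matter if resistance required integration and segregation across many chromosome copies. RSF1010 replicates independently using its own replication proteins, so a cell only has to establish the plasmid. Overnight recovery allows resistance to be expressed, and with colonies usually appearing in one to two weeks at 30 °C, twelve days should reveal a useful difference.

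Conjugation could look falsely productive if surviving E. coli donors supplied the PCR signal, since they carry the same plasmid. But BG-11 mineral agar offers them essentially no organic carbon, and restreaking dilutes those carried along. A false positive would need a green colony that regrows on kanamycin without the plasmid and also retains enough donors to amplify. Spontaneous resistance is rare, and your mock deliveries measure it, so that combination should contribute very little.

That leaves culture variation, which could obscure a real difference. If yields vary about twofold between cultures, six per method give a standard error of about 0.4 on the natural log ratio, so a difference of roughly fourfold should be clear. A much smaller gap would mean that either method is a reasonable choice. Viability counts will also show whether poor electroporation yields reflect killing by the pulse.

I am fairly confident this study will support choosing your routine method for RSF1010 plasmids of this size. Confirmed colonies per hour of labor measures what you care about, so go ahead with the comparison as designed.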